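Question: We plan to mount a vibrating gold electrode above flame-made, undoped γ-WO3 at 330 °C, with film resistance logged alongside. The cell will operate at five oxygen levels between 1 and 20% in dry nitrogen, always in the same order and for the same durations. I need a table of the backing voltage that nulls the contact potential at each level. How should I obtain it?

Best answer: This resembles a calibration in which a summed signal is attributed to a single component. That goes wrong because errors in the parts you assume get transferred to the part you estimate. A voltage dye, for instance, seems oversensitive when calibrated with exaggerated sodium and chloride permeabilities.

On your material, resistance and work function can be related non-monotonically as oxygen changes, possibly through molecular adsorption, which spoils the series as a band-bending reference. You may well see that. But it misleads only someone who divides the work function into contributions, or infers it from resistance. Your nulling voltage depends on the total difference between film and electrode, which you measure directly.

Just run the ordinary dry oxygen series, with your operating order and timing, null the signal at each of the five levels, and tabulate the voltages.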